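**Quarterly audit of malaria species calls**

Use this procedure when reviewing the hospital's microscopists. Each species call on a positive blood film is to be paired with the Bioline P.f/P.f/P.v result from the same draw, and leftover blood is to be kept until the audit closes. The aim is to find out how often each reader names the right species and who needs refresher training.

This kit's falciparum pLDH line (T2) appears alone in some malariae and ovale infections, as well as some falciparum infections. Using the cassette as the answer key can therefore penalise a correct reader.

1. **Provisionally mark T2-only results as malaria of unresolved species.** Include dark lines, because malariae can produce them.
2. **Obtain four-species PCR or an independent expert's film reading.** This supplies the answer that the cassette cannot.
3. **Keep treatment prompt and cover falciparum,** which remains possible. The confirmed species guides deletion testing or ovale relapse prevention.
4. **Verify our lots, because labs do not all see the same behaviour.** Tabulate lines for about ten PCR-confirmed single-species malariae or ovale samples, picked irrespective of cassette result. Falciparum and uninfected controls must read correctly.
5. **Retain step 2 if any of the ten gives T2 alone.** Otherwise, retain it until PCR shows falciparum in a series of our T2-only cases, since ten samples can miss a reaction rate approaching 30%.

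Score each T2-only specimen against its confirmed species before recommending retraining.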